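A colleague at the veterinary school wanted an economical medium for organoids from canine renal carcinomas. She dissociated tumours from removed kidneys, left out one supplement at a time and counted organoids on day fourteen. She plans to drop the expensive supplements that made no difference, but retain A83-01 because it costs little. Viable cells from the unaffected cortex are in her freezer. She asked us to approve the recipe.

Every count came from tumour tissue, so none shows what helps contaminating normal epithelium. In adult humans, normal kidney organoids benefit from A83-01 and R-spondin1, whereas renal carcinomas generally need EGF but neither of those. Cheap A83-01 could therefore encourage overgrowth. Dogs may differ, and mutations cannot settle the question. She should thaw the cortex cells and repeat each withdrawal on both tissues together, dividing every count by that sample's complete-medium count. She should drop supplements whose removal leaves tumours near one while lowering normal growth, then confirm the combined recipe across several passages.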